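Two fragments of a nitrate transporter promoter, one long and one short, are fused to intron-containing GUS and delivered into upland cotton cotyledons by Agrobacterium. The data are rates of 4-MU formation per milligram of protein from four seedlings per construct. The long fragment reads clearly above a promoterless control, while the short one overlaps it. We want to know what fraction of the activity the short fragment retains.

Model each reading as Y = B + D × P × W, where B is background, D is delivery, P is normal promoter activity and W is that fragment's response to inoculation stress.

Subtracting a promoterless control in the same strain leaves D × P × W. If this is smaller than the background scatter, an active fragment looks silent. We therefore raise D first. Taking GV3101 as 1, expect signal of roughly 2.5 from EHA105 and 10 from LBA4404, making LBA4404 the starting choice. These factors are weakly established, so verify them with the long fragment.

With one strain and identical inoculation, D cancels on average:

Net short / net long = (P short / P long) × (W short / W long).

W cancels only if both fragments respond equally to stress, which may fail when a deletion removes W-boxes or other defense motifs. LBA4404 and Silwet L-77 both heighten wound transcription and can therefore distort the ratio. Check GhWRKY40 induction against GhUBQ7, and repeat such comparisons using EHA105 with 0.01% Tween 20, accepting lower D to bring W nearer 1.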